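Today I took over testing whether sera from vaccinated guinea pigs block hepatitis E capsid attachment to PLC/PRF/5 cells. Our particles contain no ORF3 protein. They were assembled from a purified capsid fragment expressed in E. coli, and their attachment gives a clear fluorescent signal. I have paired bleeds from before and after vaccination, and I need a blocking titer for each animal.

My first question is whether antibodies can reach these particles. The absence of ORF3 would not settle that for virus collected from culture medium. PLC/PRF/5 cells release ORF3-null virus with a membrane around it, and those stocks need deoxycholate and ultrafiltration before positive sera read properly.

Our particles, however, were assembled from purified bacterial protein. They never passed through a mammalian export pathway and have no envelope. The PLC/PRF/5 cells serve only as the binding surface. Detergent would have nothing to strip, and any carryover could injure the cells.

I will run the ordinary blocking assay. I will choose a particle amount below saturation, preincubate it with serial dilutions of each serum, add the mixtures to cells, wash and measure fluorescence. Wells without particles will define background, and wells without serum will define full attachment. Each animal's earlier bleed will reveal nonspecific inhibition. I will record the reciprocal dilution that halves the background-corrected signal and call it an attachment-blocking titer, since these particles cannot replicate.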